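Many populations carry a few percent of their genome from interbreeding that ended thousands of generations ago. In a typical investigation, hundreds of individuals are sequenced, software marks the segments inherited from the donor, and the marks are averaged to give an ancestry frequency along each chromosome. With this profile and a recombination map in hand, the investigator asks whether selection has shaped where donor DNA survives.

Such a profile is usually coarser than it looks, because averaging cannot reveal tracts that are never detected. Profiles from different callers may correspond only loosely at tens to hundreds of kilobases, and closely only above several megabases. Their errors also appear directional. Long tracts in regions of low recombination are preferentially found, which can make ancestry correlate negatively with recombination, opposite to the effect of selection against it.

Begin, therefore, with several callers, using both posterior averages and thresholded calls. Interpolate all signals onto a regular grid and separate their scales with the maximal overlap Haar wavelet transform. At each scale, correlate the coefficients first between profiles and then with recombination, weighting chromosomes by length and jackknifing them for uncertainty. Infer selection only where profiles agree and the result withstands changes of caller, threshold and adjustment for gene density. Distrust negative fine-scale values, since callers can err together.

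These distances are provisional, and the detection explanation is likely but unproven. Recent hybrids, whose tracts are long, may be far less affected.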